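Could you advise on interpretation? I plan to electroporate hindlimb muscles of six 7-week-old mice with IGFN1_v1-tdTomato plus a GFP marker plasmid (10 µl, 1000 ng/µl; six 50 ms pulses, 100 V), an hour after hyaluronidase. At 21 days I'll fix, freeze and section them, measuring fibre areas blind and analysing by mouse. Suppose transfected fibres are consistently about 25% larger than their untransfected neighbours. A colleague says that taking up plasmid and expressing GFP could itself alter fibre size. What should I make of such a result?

The measurement is the cross-sectional area of fluorescent fibres relative to dark neighbours. Both share the same animal, hyaluronidase, fixation and approximate sectioning angle, so those influences largely cancel. The question is what difference would remain if IGFN1 did nothing.

The colleague's mechanism is possible, since permeabilisation and foreign protein expression can stress a fibre. To explain this result, however, they would have to add a quarter to its area, consistently, three weeks later. GFP has no recognised growth-promoting action, and marker-only fibres generally remain close to their neighbours in size. Heavy expression or injury is more likely to shrink fibres, which would mask some growth. Damage could mislead if the dark neighbours were small regenerating fibres, but central nuclei would reveal that.

A subtler risk is that transfection selects fibres that were already large. The induced membrane voltage rises with fibre radius, and fibre types differ in size and location. A 25% area difference is only about 12% in diameter, so this matters if superficial, large, fast fibres are compared with deeper, smaller ones. Among immediate neighbours the bias should be considerably less: hyaluronidase improves plasmid access, and 100 V across a few millimetres should permeabilise a broad range of fibre sizes. Selection could contribute, but is less likely to supply the entire difference.

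The likeliest reading is therefore that the IGFN1_v1 fusion enlarges the fibres expressing it, with plasmid uptake and GFP an improbable explanation. Confirm tdTomato in the scored fibres, compare within the same region and preferably the same fibre type, and analyse centrally nucleated fibres separately. Giving the opposite leg tdTomato plus GFP at the same DNA dose would measure both marker and selection effects. Its transfected-to-untransfected area ratio should be near 1, against about 1.25 with IGFN1. The conclusion would concern overexpression, without establishing that endogenous IGFN1 normally sets fibre size.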